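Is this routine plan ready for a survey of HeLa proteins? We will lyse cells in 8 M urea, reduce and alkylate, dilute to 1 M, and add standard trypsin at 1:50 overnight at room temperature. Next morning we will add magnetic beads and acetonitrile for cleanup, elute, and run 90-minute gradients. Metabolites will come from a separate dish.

**Best answer:** Beads, solvent and a cool overnight digest suggest a familiar problem, in which material locked inside a solid goes uncounted. Coarsely ground kidney stones can culture negative, probably because microbes stay within the pieces. Similarly, protein aggregated on silica by butanol/acetonitrile yields about a fifth fewer identifications overnight than with rapid trypsin at 60 °C, despite fewer missed cleavages. Poor enzyme access is the suspected reason.

That requires an aggregate to exist while trypsin is working. Your beads and solvent arrive the next morning, when the protein has already been digested in solution, so there is no bead-bound mass for the enzyme to penetrate. Go ahead with 1:50 trypsin overnight in 1 M urea, then clean up the peptides as planned.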